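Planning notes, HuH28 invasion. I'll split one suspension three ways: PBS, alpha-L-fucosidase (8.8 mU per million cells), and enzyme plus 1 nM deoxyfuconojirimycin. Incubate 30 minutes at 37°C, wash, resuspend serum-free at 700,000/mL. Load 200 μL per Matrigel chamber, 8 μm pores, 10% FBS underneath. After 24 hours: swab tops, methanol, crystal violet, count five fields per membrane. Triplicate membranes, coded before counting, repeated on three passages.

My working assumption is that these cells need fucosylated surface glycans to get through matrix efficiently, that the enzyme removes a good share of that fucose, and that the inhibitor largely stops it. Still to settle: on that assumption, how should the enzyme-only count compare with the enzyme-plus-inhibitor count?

If I imagine getting a misleading count despite well-behaved controls, the blind spot is that a stained membrane can't tell me why fewer cells arrived. Could the treatment kill cells or slow their division? A toxic contaminant or buffer would be present in both enzyme arms, so it would show up as a failed rescue. Only harm caused by fucose removal itself would be prevented by the inhibitor and pass for an invasion effect.

How large would that have to be? To halve the count, I would need to lose about half the competent cells, or a whole doubling. Thirty minutes of trimming terminal sugars is unlikely to be that lethal, and slow-growing HuH28 cells, starting serum-free, will divide little in 24 hours. Plating leftover cells for a viability reading at 24 hours would check this cheaply.

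I also wonder about fucose returning once the enzyme is washed away. Surface glycoproteins are replaced over hours to days, so some will return. However, attachment and early matrix entry happen while the cells are still depleted, and time lost then leaves fewer across at the endpoint. That should narrow the gap without erasing it.

On my assumption, then, the enzyme-only count should be clearly lower than the enzyme-plus-inhibitor count, which should sit near PBS, or slightly below it if inhibition is incomplete. I can't predict the size of the drop, but I would read that pattern as reduced invasion caused by the enzyme's catalytic activity.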